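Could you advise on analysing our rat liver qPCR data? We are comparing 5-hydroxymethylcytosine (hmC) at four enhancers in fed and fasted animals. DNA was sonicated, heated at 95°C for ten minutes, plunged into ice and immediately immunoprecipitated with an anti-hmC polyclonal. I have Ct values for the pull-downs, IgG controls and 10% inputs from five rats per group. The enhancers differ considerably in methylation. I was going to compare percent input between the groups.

Heating and snap-chilling your DNA means that the antibody met single strands. With intact duplexes, an anti-hmC antibody can favour hmC facing a methylated or hydroxymethylated cytosine over hmC facing an unmodified one, so methylation differences could masquerade as hmC differences. Your denaturation removed the partner strand, and percent input is the right analysis.

1. Average the technical replicates, and confirm that each primer pair gives one product with close to 100% efficiency.
2. Adjust for the 10% input by subtracting log2(10), or 3.32, from its Ct.
3. Calculate percent input as 100 × 2^(adjusted input Ct − pull-down Ct).
4. Do the same for IgG, and interpret only enhancers that are clearly above that background.
5. Compare fed and fasted animals at each enhancer, using the rat as the replicate. Welch's t-test on log-transformed values, corrected for four comparisons, is reasonable.

Plot the individual animals and report fold changes with confidence intervals. Describe the result as relative hmC enrichment, since recovery does not give the percentage of cytosines modified.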